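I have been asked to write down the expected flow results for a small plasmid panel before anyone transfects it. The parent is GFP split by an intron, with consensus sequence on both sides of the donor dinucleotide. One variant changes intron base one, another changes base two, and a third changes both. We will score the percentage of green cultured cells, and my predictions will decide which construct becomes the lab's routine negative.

My instinct from natural genes is to mark all three dark, but I need to count hits. Intact flanks probably hold U1 in place, and abundant plasmid lets imperfect splicing make enough GFP to score. I therefore predict plenty of green cells for either single variant, perhaps nearly the parental percentage. Switching off requires both donor bases changed, or one plus a flank, so I nominate the double variant. Since this pattern rests on one intron, I will confirm that it reads at background among cells carrying a transfection marker.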